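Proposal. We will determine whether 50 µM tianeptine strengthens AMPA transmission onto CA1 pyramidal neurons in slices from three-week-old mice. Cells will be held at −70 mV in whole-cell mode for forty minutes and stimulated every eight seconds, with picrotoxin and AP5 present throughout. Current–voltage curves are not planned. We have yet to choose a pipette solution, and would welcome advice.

Review. Most readers will worry about disinhibition, but continuous picrotoxin already takes GABA-A transmission out of the comparison. My concern is that each cell spends so long connected to a reservoir vastly larger than itself. Anything diffusible is diluted unless the reservoir supplies it, and a drug cannot release a brake that has already gone.

For calcium-permeable AMPA receptors, that brake is intracellular polyamine. With no rectification to measure, you might leave it out, yet its loss can enlarge CA1 EPSCs even at your holding potential. Tianeptine could then be wrongly reported as inactive.

Please specify a caesium gluconate internal at pH 7.4 containing 100 µM spermine, 4 mM Mg-ATP and 0.3 mM Na-GTP. With spermine supplied, tianeptine and δ-opioid agonists can increase EPSCs independently of GABA-A inhibition, probably by easing polyamine block. Findings vary between groups, so alternate with spermine-free cells, and follow amplitudes for fifteen minutes from break-in to see whether spermine keeps them level. Read the drug effect 10–20 minutes after application. If you add a µ agonist as a comparator, its direct action is disputed, so also test it in field recordings with and without picrotoxin.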